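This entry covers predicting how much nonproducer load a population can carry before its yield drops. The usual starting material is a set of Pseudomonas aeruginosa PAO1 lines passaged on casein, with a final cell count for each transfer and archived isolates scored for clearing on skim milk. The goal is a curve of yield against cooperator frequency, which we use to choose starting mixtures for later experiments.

1. Before fitting anything, rescreen the isolates, especially those with halos, on ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG). Mutants in rpoS generally cannot use this sole nitrogen source. They clear milk normally but exploit their neighbors' secreted aminopeptidase, and can make up a quarter of a population.
2. Read after 24 hours at 37°C beside wild-type, lasR and rpoS controls. You need these to recognize marginal growth, which counts as negative.
3. Count as cooperators only isolates positive on milk, NAG and adenosine (M9 with 0.1% as sole carbon, 48 hours). Keep those failing only adenosine separate, since they often retain partial LasR function.
4. Verify some apparent cooperators as well as cheaters, because NAG is a proxy with limited validation. True cheaters grow poorly alone on casein but outgrow a psdR-matched cooperator from a 1:99 start.
5. Fit yield against the corrected frequency. A curve built on halos would credit the yield to too many cooperators and understate the load the population carries.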